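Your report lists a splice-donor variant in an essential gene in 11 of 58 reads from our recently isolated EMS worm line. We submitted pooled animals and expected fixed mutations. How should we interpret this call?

Treat it as a probably real variant that is still segregating in your line. Eleven of 58 reads is about 19%, with a sampling range of roughly 10 to 30%, so it fits neither a fixed mutation nor a pool made entirely of heterozygotes.

Recently isolated EMS lines often carry unfixed mutations. If this one destroys an essential splice donor, homozygotes may die or be sterile, and its frequency will fall with selfing. Starting from one heterozygote, a recessive lethal drops to about 33% among survivors after one generation and 20% after two. It is therefore probably a passenger if your phenotype breeds true, but remains a candidate if the phenotype segregates.

If you selected the founder as an F1, keep this candidate even if the line breeds true. The founder may have needed two heterozygous mutations (nonallelic noncomplementation), with this one becoming dispensable once the other was homozygous. If your leading allele alone doesn't reproduce the phenotype when heterozygous, compare the double heterozygote with each single.

The call could also be an alignment or sequencing artifact. Check in IGV that the supporting reads map uniquely, cover both strands and have different start positions, and that the variant is absent from the parent and unrelated lines.

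If it matters to your project, single about 24 adults, let them lay, then genotype them by PCR and Sanger sequencing. Roughly a third should be carriers if the frequency hasn't changed, and a recessive lethal should give about a quarter dead or arrested progeny. Use the earliest stock available and freeze some, then balance a carrier to keep the allele or, if it is a passenger, keep a noncarrier that retains your phenotype.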